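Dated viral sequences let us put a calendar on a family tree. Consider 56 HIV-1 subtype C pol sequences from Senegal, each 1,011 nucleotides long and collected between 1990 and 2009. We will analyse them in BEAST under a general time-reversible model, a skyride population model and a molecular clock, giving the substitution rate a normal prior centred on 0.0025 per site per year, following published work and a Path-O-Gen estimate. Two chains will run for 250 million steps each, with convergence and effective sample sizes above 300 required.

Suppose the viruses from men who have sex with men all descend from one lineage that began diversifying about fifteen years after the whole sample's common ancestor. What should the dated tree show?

I first want to know whether fifteen years leaves a readable trace in this much sequence. At 0.0025 substitutions per site per year, 1,011 sites accumulate roughly 2.5 changes a year along a lineage. That puts about 38 substitutions between the root and the ancestor of the viruses from men who have sex with men. Only some need fall on the branch immediately below that group to make it recognisable. Divergence on this scale is also far from general saturation, so the substitution model should cope with repeated changes.

Could the rate prior impose the wrong calendar? With 56 sequences it may well be influential, and the Path-O-Gen estimate is not independent evidence if it came from the same data. Still, nineteen years of sampling supplies real temporal information, and the prior is reasonable for HIV-1 pol. If the rate were off by 20%, I would get a gap of roughly twelve to nineteen years. Changing the rate mainly stretches or compresses the tree, so it would neither dissolve the group nor move its ancestor to the root.

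I also wonder about drug resistance, since treatment can select identical pol mutations in unrelated viruses. To mislead me, those few sites would have to outweigh the shared history across the rest of the alignment. Nothing here suggests such heavy convergence, and masking resistance codons would be an easy check.

I therefore expect the sequences from men who have sex with men to form a single clade nested within the wider Senegalese subtype C tree, with their most recent common ancestor dated about fifteen years after the root. Both dates should carry credible intervals spanning several years or more. The younger node marks when the sampled lineage began diversifying, which may be somewhat later than its entry into that population.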